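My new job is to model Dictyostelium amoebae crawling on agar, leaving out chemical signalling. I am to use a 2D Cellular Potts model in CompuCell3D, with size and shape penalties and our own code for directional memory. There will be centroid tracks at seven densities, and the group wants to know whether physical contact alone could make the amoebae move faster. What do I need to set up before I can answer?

I will first run my lowest and highest densities both with and without a connectivity constraint, holding everything else fixed. For Morpheus PersistentMotion in 2D, that switch is known to turn a rise in speed with density into a fall. It is not established for our software or persistence code, so these four conditions are my check, and I need them even if the amoebae look intact. With only one curve, I could credit contact for something that a setting decides.

In each condition I will drop equilibration and take speed over 50 Monte Carlo steps. Then I will compare the change from sparse to dense between the two versions. To see any splitting or crossing, I will colour cells individually in closely spaced frames and count their pieces, allowing for periodic edges.

If the versions agree, I will carry on with the planned series. If they differ, I will run all seven densities constrained, after confirming that a lone amoeba still crawls. I will then keep a surviving speed-up, or report a lost one as dependent on the connectivity setting.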